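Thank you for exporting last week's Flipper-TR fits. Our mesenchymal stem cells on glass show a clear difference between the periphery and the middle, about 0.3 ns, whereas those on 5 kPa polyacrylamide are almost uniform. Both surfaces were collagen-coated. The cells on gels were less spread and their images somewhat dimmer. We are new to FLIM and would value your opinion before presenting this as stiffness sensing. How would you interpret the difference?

I would not call it stiffness sensing yet. The pattern on glass may be largely an edge effect, the gel images may be hiding a gradient, and even a real difference could follow from cell shape. I would consider these explanations, in this order.

- The geometry differs. Membrane adhered to glass reads roughly 0.25 ns below free membrane, and a thin edge has both in focus. This probably explains why the outer 1 to 2 µm reads high even without protrusion. Gels seem to lack this offset, so compare upper and basal membrane on both surfaces in short z-stacks. Image soon after staining, since labelled internal membranes also lower the middle. Then plot basal lifetime against distance from the edge, discarding the outer 2 to 3 µm. If the gradient on glass disappears, the rim was probably responsible. A steady decline over about 10 µm suggests a tension gradient driven by protrusion.

- The gel images are dimmer. Fewer photons and proportionally more background can obscure 0.3 ns. Pool each region into one decay, aiming for at least 10,000 photons, and compare intensity-weighted lifetimes using identical fit settings. Also image a stained gel without cells to measure its background.

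- The difference is real but follows spreading. Compare cells of similar area on both surfaces or, better, confine them to equal-sized collagen islands. If they then match, stiffness is probably acting through spreading.

The quickest checks need no new samples. Reanalyse the glass data without the rim. If a gradient remains, randomly thin the photons to match the gel counts, add comparable background, and refit. If the gradient vanishes, your gel images could not have shown it. If it survives, dimness is unlikely to be the explanation.

For the next experiment, compare 5 kPa with a gel of about 40 kPa using the same collagen coupling, because glass also differs in chemistry and optics. Aim for 15 to 20 cells per condition in each of three preparations, with one slope per cell, fitted from about 3 to 10 µm inward. Collect more frames on gels rather than raising the power, and include a hypertonic sucrose control to confirm that the probe responds.

For now, you can say that cells on glass show a peripheral lifetime increase that was not detected on soft gels. Label the maps as lifetime, since Flipper-TR reports lipid composition as well as tension.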